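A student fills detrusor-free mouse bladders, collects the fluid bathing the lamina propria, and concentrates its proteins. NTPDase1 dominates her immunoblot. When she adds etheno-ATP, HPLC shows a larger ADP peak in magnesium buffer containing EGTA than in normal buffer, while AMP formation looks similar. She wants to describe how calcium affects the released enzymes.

Start from what feeds each peak. At low substrate concentrations, let a, b and c be the rate constants for ATP to ADP, ADP to AMP, and direct ATP to AMP cleavage.

d[ATP]/dt = −(a + c)[ATP]

d[ADP]/dt = a[ATP] − b[ADP]

AMP production = b[ADP] + c[ATP]

Extra ADP can therefore mean larger a, smaller b, or both, and AMP can form even when b is zero. Supplying ADP alone removes the ATP terms, leaving b = ln([ADP]₀/[ADP])/t.

She should therefore wash tissue-free enzymes identically into 1.2 mM Mg²⁺ with either 1.8 mM Ca²⁺ or 5 mM EGTA. In each buffer, she should follow 2 µM etheno-ATP and etheno-ADP separately for an hour at 37°C. ATP loss gives a + c, ADP loss gives b, and an ENPP inhibitor probes c.

NTPDase1 accepts either ion, predicting modest slowing throughout. Yet in this mixture, expect EGTA to accelerate ATP loss while b approaches zero. Other laboratories' findings are mixed, so confirm both directions in your own preparation.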